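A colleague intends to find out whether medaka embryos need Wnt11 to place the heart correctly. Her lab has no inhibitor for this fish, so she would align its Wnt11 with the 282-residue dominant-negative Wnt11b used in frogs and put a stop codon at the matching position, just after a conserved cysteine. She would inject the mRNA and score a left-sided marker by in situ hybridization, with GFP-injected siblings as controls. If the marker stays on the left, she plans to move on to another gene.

Matching positions in an alignment do not guarantee equally good inhibitors. In mRNA-injected Xenopus embryos, human WNT11 cut at the aligned residue, 283, inhibits weakly, while ending it at 271 makes it about as effective as the frog construct. Removing 12 residues from the frog inhibitor weakens it. Medaka could follow either pattern, and if it follows the human one, she could discard a gene that matters.

She should make the aligned construct and another 12 residues shorter, keeping native endings as a precaution. She should inject equal doses beside full-length medaka Wnt11 and the GFP control, then score the marker as left, right, bilateral or absent. The full-length group shows what excess signaling looks like. If the marker cannot separate that from inhibition, she needs another readout.

If the aligned form inhibits clearly and at least as well, she should keep it. If the shorter wins, she should adopt it and attempt rescue with titrated full-length mRNA. If both are weak, she should check protein by western blot and try more mRNA, other endpoints or a knockdown before leaving Wnt11.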